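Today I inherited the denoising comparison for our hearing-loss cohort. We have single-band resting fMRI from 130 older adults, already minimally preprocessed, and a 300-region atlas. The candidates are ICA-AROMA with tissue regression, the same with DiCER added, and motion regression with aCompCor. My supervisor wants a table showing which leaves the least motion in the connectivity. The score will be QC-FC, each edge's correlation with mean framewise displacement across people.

Ordinarily I would run each candidate once and bootstrap participants for error bars. But those bars would all be conditional on one set of randomly initialized decompositions. Another start would remove other components, and having 130 people will not cancel that. DiCER magnifies the difference because it learns from the residuals. I should be prepared for a spread of around 0.1 in signed mean QC-FC, enough to reorder a close table.

So most of my computing budget goes on ten complete passes from ICA onward. The aCompCor candidate is deterministic and gets one.

I will lock the sample, preprocessed inputs, atlas and each candidate's DiCER settings. Then I will log ten distinct seeds per person and compare component maps to make sure I am not getting cached copies. Every decomposition gets its own tissue signals, its own DiCER fit where applicable, and its own filtering and connectivity matrix. I must keep the passes apart, since pooled matrices would describe a pipeline we are not proposing.

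Each pass yields a signed mean QC-FC and a median absolute QC-FC, the latter guarding against cancellation. My table will show the average and both extremes of each. The algorithmic standard error is s/√K, where s is the standard deviation over K passes, and I will add passes until it is well below the gaps between candidates. A rival inside a candidate's range gets labeled as a run-dependent ranking. For sampling uncertainty, I will bootstrap the run-averaged difference, drawing the same people for both pipelines.

Finally, I will examine one through five DiCER iterations, checking preserved network structure and the Spearman correlation of QC-FC with distance in every pass. Later hearing analyses get rerun on every pass as well. The evidence for the expected spread is thin, so I will trust what I measure here.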